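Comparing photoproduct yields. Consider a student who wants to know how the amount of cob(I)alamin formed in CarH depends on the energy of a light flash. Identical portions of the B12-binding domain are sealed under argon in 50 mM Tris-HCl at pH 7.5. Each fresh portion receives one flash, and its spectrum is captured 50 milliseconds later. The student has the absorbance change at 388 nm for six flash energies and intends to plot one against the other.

A hasty result can understate the Co(I) that CarH makes or holds if the sample waits many minutes in Tris before it is read. Without oxygen, the bound Co(I) passes to Co(II) in roughly an hour in that buffer, and more slowly in phosphate. Work on lifetimes or storage therefore calls for phosphate and a matched buffer comparison.

In this example, however, each fresh portion is read after 50 milliseconds. The fraction lost through a first-order decay is 1 − exp(−kt), where k is ln(2) divided by the half-life. Even assuming a half-life as short as five minutes, the loss is about 0.01%, well below ordinary photometric error. The slow decay has had no time to act, and a buffer exchange would recover nothing from it.

The student should therefore proceed as intended. Subtract each dark spectrum from its post-flash partner, check that the difference has the shape expected for Co(I) formation, and plot the change at 388 nm against flash energy. The initial slope describes the response before saturation, and the legend should give the buffer, temperature and delay.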